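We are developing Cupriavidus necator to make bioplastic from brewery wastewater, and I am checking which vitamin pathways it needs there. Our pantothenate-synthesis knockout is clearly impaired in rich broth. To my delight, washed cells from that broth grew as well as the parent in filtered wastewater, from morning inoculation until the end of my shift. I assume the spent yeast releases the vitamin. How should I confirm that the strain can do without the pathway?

A shift's worth of normal growth can come from cofactor inherited from the starter culture. Cells turn pantothenate from broth into coenzyme A, which survives washing and is continually reused. A pool too small for fast growth in broth might be adequate in wastewater until division dilutes it. Supply from yeast would produce the same early curve.

To tell these apart, change the starter. Set up a pantothenate dilution series in defined medium, confirm that the knockout depends on it, and pick a level giving reduced final density with good survival on supplemented plates. Make low-pantothenate and high-pantothenate starters of knockout and parent. Split each between untreated wastewater and wastewater with pantothenate, trying several rescue doses. Use a small inoculum and count well past one shift, watching for a plateau.

Should the low-pantothenate knockout track the parent for many generations, the deleted step is dispensable and your yeast idea deserves testing. Should it alone stall, with rescue by pantothenate, the wastewater probably supplies too little. The evidence for such masking concerns a different bacterium and cofactor, so either outcome remains open.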